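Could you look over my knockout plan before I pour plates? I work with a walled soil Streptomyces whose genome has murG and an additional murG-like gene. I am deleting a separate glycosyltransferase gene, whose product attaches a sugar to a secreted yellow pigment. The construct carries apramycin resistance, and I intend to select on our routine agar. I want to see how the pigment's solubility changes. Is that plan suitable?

Special recovery plates become worth using when a deletion removes a peptidoglycan synthesis enzyme and forces a backup to take over. For example, Kitasatospora viridifaciens murG deletions are selected on high-sucrose L-phase medium, although they later grow on routine agar. Your enzyme modifies a pigment, so wall synthesis stays intact and the extra murG-like gene has no bearing on the choice. Go ahead on your routine agar. Select with apramycin, screen for loss of the plasmid backbone, confirm the deletion by PCR, and compare pigment from independent mutants with the parent's.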